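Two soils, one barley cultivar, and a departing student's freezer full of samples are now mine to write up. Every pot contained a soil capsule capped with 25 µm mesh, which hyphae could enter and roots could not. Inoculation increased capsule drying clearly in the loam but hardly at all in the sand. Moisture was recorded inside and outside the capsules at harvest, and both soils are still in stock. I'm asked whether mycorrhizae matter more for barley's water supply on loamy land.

It's tempting to say yes, but that assumes the caps behave alike in both soils. Loam may pull away from mesh as it dries, holding water back in the controls, while sand may stay connected at its usual pot moisture. The apparent soil preference could just show where hyphae had a gap to span. That explanation rests on little evidence, so I should test it in each soil.

At the bench, I'll make replicated fungus-free cores of each, 5 cm high and packed like the pots. Half will have mesh lying flat at 2.5 cm. Tensiometers go at heights of 1.25 and 3.75 cm. Starting saturated, the cores will dry through their tops, with potentials logged and masses taken twice each day.

For conductivity, K = q/(Δh/Δz − 1). I halve the evaporated volume per area and time to get q, subtract upper from lower matric head in centimetres for Δh, and use 2.5 cm for Δz. A steeper gradient with mesh at similar flux signals obstruction. What counts is the pots' moisture range, and I'll say where that outruns the sensors.

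At my desk, I'll start from each pot's own outside moisture, since colonized plants may have dried everything more. That soil's retention curve turns it into an upper-sensor potential. The associated lower potentials give two expected capsule moistures, one capped and one open.

My answer hangs on where the observations fall, given replicate error and mismatched distances and drying rates. If loam controls match "capped" and inoculated capsules match "open", I've detected no advantage over undivided loam. Capsules drier than "open" would suggest one. A soil with no mesh effect needs no adjustment.

I also can't exclude structural benefits that the caps concealed. That takes fresh, intact colonized and control cores, without mesh, measured for retention and conductivity and compared at both equal potential and equal water content.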